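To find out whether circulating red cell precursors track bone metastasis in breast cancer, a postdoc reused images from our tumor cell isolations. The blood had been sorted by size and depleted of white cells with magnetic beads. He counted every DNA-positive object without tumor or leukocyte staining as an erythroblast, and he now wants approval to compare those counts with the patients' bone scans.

Most people would count erythroblasts by elimination, as he did, but that count is probably dominated by bare nuclei. These can pass size selection and lack the surface antigens needed for depletion or staining. Before making the comparison, he should stain new preparations with concanavalin A, CD45/CD16, glycophorin A and CD41, alongside DNA and tumor markers. Lectin-positive, lineage-negative objects without cytoplasm in brightfield are bare nuclei. Erythroblasts must show glycophorin A and none of the other three stains. Proportions vary between patients, so his existing counts represent an unconfirmed mixture.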